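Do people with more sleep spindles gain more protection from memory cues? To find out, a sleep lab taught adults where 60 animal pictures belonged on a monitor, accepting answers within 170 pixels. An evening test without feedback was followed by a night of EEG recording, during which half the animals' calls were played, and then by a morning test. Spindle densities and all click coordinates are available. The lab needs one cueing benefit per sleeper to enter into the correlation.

Loose training leaves an evening placement at target + b, where b is a remembered offset that cues presumably preserve. Overnight movement d gives target + b + d. Subtracting errors yields |b + d| − |b|, so a 50-pixel slip perpendicular to a 120-pixel offset counts as just 10. The correlation would inherit that distortion.

Subtracting coordinates cancels b, leaving drift = |morning − evening|. Provided pooled drift is below morning target error for most sleepers, correlate spindle density with mean uncued minus mean cued drift. Greater sensitivity is not assured, so report the accuracy version too.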